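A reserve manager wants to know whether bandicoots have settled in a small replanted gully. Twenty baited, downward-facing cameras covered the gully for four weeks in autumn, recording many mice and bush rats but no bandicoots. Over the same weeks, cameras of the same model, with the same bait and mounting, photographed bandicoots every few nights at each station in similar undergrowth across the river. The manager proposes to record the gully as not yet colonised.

A camera record arises when an animal lives nearby, approaches the station and triggers the sensor. A blank misleads when residents seldom complete the last two steps. Julia Creek dunnarts, for instance, may register on baited, downward-facing white-flash cameras only about a tenth as often per night as in box traps, even while other small mammals appear readily. The mice and rats therefore settle nothing about bandicoots.

The stations across the river do provide the necessary evidence. There the target itself regularly visits an identical setup, in the same season and similar cover. Even at a cautious nightly rate of p = 0.02, the chance of at least one record in 560 camera-nights is P = 1 − (1 − p)^560, which exceeds 99%.

The manager should enter the gully as apparently uncolonised and quote that probability. No second method is needed. Experience with cameras is mixed among research groups, so check the rate on occupied ground again before applying it to another species or setup.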